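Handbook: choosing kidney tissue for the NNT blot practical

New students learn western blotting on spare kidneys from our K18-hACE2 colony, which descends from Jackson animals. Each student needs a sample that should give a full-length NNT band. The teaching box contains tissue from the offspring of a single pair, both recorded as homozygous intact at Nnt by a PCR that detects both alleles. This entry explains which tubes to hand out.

1. Hand out any tube from the box. K18-hACE2 mice normally need individual genotyping, because their mixed C57BL/6J and SJL/J origin leaves Nnt uncertain whatever the supplier's label says. Here both parents are verified intact homozygotes, so every pup inherited two working copies and needs no test.
2. Copy the parents' identifiers onto the worksheet, because their results are the basis for the prediction.
3. Run the standard blot and expect full-length NNT. If a band is missing, troubleshoot the lysate, transfer and antibody, since inheritance is already settled.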